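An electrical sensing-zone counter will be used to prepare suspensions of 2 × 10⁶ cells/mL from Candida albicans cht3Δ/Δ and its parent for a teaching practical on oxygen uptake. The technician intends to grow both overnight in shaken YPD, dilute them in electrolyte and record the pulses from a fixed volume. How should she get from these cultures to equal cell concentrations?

**1. What will each pulse represent?**

It represents one particle. Without the chitinase Cht3, mothers and daughters stay attached in YPD broth at both 30°C and 37°C, and each cluster gives one pulse. With m cells per particle, the count is about m-fold too low.

**2. What should she do first?**

She should score cell bodies per particle microscopically in a few hundred particles of each strain. If the mutant clusters, she should try Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v), where it shows no evident separation defect. Both strains grow at 30°C for 24 hours, are restreaked for 14 hours, and are collected, washed and resuspended in PBS, with no broth step.

**3. When can she trust the counter?**

Harvesting could disguise a mild defect, so she scores the final suspensions blind beside identically washed 30°C broth cultures, whose mutant should cluster. If the plate-grown strains match, she uses them. Otherwise, she multiplies each count by that strain's m and reports the suspensions as differing in clustering.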